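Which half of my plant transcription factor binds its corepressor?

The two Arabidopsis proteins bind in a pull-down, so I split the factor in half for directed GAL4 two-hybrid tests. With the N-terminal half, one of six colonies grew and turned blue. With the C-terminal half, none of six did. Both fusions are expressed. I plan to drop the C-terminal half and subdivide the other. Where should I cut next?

Don't cut yet, because those counts cannot distinguish the halves. Genuine partners sometimes activate reporters in only 5–20% of colonies, and at 10%, six picks all fail about half the time. Patch 100 separate colonies each for both halves, the intact factor and the empty-vector controls, without pooling. Count blue, growing patches over viable ones, and compare with controls by Fisher's exact test. Pursue either half whose excess returns after a fresh transformation, and confirm it by pull-down. How widespread this behavior is remains unknown, but your intact factor provides a check.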